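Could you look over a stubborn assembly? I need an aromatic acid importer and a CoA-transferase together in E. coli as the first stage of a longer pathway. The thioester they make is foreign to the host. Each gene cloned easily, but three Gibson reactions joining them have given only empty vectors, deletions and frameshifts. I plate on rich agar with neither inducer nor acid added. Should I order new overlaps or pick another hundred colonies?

I would make the construct bigger before doing either. Add the next pathway enzyme or enzymes to the same assembly, choosing ones that release CoA or produce an easily hydrolyzed thioester. Check that the host supplies their cosubstrates, and that no intermediate plasmid has the importer and transferase without them.

Your assembly may be working while its correct products stop cells from growing. Uninduced promoters still make some protein, and rich agar can contain traces of aromatic acids. With no outlet, the thioester could gradually tie up the cell's limited CoA. Picking more colonies would mostly find more broken plasmids. A sluggish consumer can be enough because so little acid is entering.

Once you have clones, sequence them and assay thioester formation. Also compare growth against an importer-free control over a range of acid concentrations, induced and uninduced, to make sure uptake survived.

This advice rests on qualitative experience with benzoate, and the mechanism is unproven. You can probe it by plating your present assembly on defined and rich media and comparing recovery of intact clones.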